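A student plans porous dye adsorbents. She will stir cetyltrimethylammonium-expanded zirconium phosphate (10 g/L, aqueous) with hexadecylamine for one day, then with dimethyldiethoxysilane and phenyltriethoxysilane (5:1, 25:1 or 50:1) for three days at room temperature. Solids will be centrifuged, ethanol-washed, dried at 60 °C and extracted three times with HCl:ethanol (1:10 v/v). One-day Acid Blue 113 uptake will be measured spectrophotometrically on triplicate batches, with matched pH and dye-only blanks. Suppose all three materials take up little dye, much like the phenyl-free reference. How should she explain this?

I recognise this as the route to porous phosphate heterostructures, which normally uses tetraethoxysilane. Surfactant holds the zirconium phosphate sheets apart, silane condenses around it, and the resulting silica walls support the galleries after extraction. That relies on each silicon forming up to four siloxane links to make a rigid network.

Does her mixture have that property? Dimethyldiethoxysilane forms only two links, giving flexible silicone chains and small rings. Her only branching unit is phenyltriethoxysilane, which supplies about 17%, 4% or 2% of the silicon. Even the richest mixture averages only about 2.2 links per silicon, and a reference made from the dimethyl silane alone has no branching. I would expect oils or soft gels, partly removed by ethanol, with little ability to act as pillars.

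Could the acidic ethanol itself destroy the framework? Zirconium phosphate sheets tolerate acid well, and properly condensed silica walls ordinarily survive this extraction. The galleries probably do close at that step, but because the surfactant was their only real support. Gentler extraction would not rescue them.

I also wonder about charge. Acid Blue 113 is a bulky sulfonated anion, and extraction replaces the cationic surfactant that would bind it with acidic phosphate surfaces that tend to repel it. That helps explain the low baseline, though accessible phenyl groups might still have produced some trend across an eightfold range of loading.

My likeliest explanation is therefore that she never made porous pillared materials, so all four solids adsorb mainly on their outer surfaces. The result does not show that phenyl groups are ineffective at binding the dye. She should compare basal spacings by X-ray diffraction before and after extraction, and measure nitrogen sorption and retained silicon, expecting contracted layers and little porosity. Then she should remake the series with tetraethoxysilane in place of dimethyldiethoxysilane.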